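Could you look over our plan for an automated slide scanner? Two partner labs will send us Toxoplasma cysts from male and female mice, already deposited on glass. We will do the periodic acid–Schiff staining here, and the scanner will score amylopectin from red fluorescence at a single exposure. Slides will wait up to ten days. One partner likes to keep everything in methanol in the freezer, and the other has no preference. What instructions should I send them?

Ask both partners to fix for 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline (PBS), then hold and ship the slides in PBS at 4 °C. That instruction matters most. Cysts fixed and kept in methanol at −20 °C fluoresce less, and your scanner would score them as poorer in amylopectin. If only one site used methanol, you would see a false difference between sites. The granules do not dissolve in water, so they need no alcohol to hold them in place.

Do not offer paraformaldehyde followed by methanol as a compromise. That combination is untested, and nobody knows whether the fixation or the storage causes the dimming.

Before shipments begin, divide one preparation and compare a one-day wait with a ten-day wait, because shelf life in PBS is uncertain. Then include both sites and both sexes in each staining run, set the exposure so the brightest cysts stay below saturation, and lock the thresholds. Any existing methanol slides can show trends among themselves, but keep their intensities out of the pooled data.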